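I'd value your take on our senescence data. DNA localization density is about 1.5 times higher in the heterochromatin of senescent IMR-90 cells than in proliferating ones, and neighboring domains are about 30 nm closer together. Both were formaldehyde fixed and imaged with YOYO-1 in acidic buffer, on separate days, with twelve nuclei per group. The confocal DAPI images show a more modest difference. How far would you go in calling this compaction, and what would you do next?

I'd call it consistent with compaction, but for now report it as higher localization density and closer domain spacing. The direction is plausible, since senescent IMR-90 cells can form dense heterochromatin foci, and confocal blur would soften the DAPI difference.

My main concern is that condition and imaging day are confounded. YOYO-1 counts depend on pH, time in buffer, dye access and laser power, which could plausibly produce a 1.5-fold change. Spacing isn't independent evidence, because more localizations can reveal extra domains and shorten neighbor distances. Check how each dish was acidified, too. Abrupt acidification can shrink even fixed nuclei enough to mimic both effects, if the days or chromatin states differed in how much they shrank.

First, subsample your existing data to equal localization density per nucleus and reanalyze with identical settings. If the 30 nm shift survives, it is more convincing, though shrinkage would survive too. Also compare heterochromatin to euchromatin ratios within each nucleus, which cancels much of the daily variation.

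Then image both groups together in three independent preparations, with about ten nuclei per group, one buffer batch and alternating order. Let fresh glucose oxidase buffer acidify on the sealed samples over three to five hours, which distorts less, and compare confocal volumes of the same nuclei before and after. Analyze blind, treating preparations as replicates. Score cells with and without foci separately, and add quiescent cells to control for arrest.

If the difference holds, confirm it at neutral pH, using STED with a DNA stain or electron microscopy. With that agreement I'd say local compaction. If it disappears in matched sessions, I'd attribute the original result to imaging conditions.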